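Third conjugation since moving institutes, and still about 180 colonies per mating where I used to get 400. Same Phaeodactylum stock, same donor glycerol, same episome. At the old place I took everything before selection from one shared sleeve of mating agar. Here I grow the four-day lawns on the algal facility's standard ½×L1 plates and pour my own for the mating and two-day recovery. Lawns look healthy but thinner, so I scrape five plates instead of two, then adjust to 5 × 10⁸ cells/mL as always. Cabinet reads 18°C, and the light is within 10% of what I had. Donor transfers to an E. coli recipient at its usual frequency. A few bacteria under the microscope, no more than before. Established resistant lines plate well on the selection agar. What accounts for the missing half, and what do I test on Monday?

My best bet is that your lawns have lost their LB. If everything before selection came from that sleeve, your old lawns grew on mating agar, which normally contains 5% LB. The facility's plain ½×L1 has none. Lawns grown with LB give roughly twice the cells, and about twice the exconjugants from an equal number of cells, which fits both your extra scraping and your missing half. The reason is uncertain, but is probably the cells' physiological state, which adjusting to 5 × 10⁸ cells/mL won't restore. Go back to growing lawns on mating agar. A few bacteria are no reason to omit LB, though check for overgrowth at harvest.

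To confirm it on Monday, spread equal inocula from one culture on facility plates, your own mating agar, and your own agar made identically but without LB. On Friday, record cells per plate and mate equal numbers with one donor culture, in triplicate, keeping recovery and selection the same.

If only the LB lawns return towards 400, you have your answer. If both homemade sets do, something else about the facility plates is the cause, so compare agar type, percentage, seawater and age. Friday's harvest gives an early hint, but the colony counts decide it.

If all three stay low, suspect your mating and recovery plates next, and try the old lab's agar and seawater, ideally alongside a sleeve of their plates. Check the temperature at plate level too, including the 30°C step. Meanwhile, two matings per construct will roughly restore your numbers from any plain lawns already growing.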